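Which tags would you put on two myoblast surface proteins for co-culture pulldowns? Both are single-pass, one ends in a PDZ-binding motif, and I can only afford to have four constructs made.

I'd use HA on the protein with the PDZ-binding motif and 3xFLAG on the other. Both are small and have good affinity beads, so you can pull in either direction without spending constructs on tag swaps.

Assuming both are type I proteins, put HA just after the signal peptide cleavage site, with a short flexible linker. This leaves the C terminus free, which PDZ binding requires. Check the predicted cleavage with SignalP, and put the tag after any propeptide. Give the partner a C-terminal 3xFLAG, away from the binding surface. If it is type II, tag its cytoplasmic N terminus instead.

For the third construct, tag the PDZ-motif protein with V5 instead, in a poorly conserved stretch of the cytoplasmic tail, ideally at least 20 residues upstream of the motif. This covers you if the N-terminal tag blocks binding, and lets you tell which cell a copy came from. For the fourth, I'd make the FLAG partner without its likely binding domain as a specificity control, confirming that it still reaches the surface. If you have no candidate domain, use an alternative FLAG position. A motif deletion is the better choice only if scaffolding is part of your question. If you can, order the main pair first and let the results decide the rest.

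Transfect separate populations, wash, and mix them 1:1 the next day, allowing about 24 hours of dense contact. Lyse in 1% Triton X-100 with 150 mM NaCl and protease inhibitors, omitting EDTA and adding 1 to 2 mM calcium if binding might need it. Start with 20 µl of anti-FLAG slurry per milligram of lysate for two hours at 4°C, and blot with rabbit antibodies to minimise IgG bands.

A bait may need its partner in its own membrane to capture a neighbour's copy. How often is unknown, and your myoblasts may supply enough themselves, but test it before accepting a negative. Mix cells expressing both the FLAG bait and the HA version with V5-only cells, pull down FLAG and blot for V5, which can only have come from the neighbours.

Check surface expression first, and include a co-culture lacking bait, one lacking V5 to check antibody cross-reactivity, and separately grown cells mixed at lysis to reveal binding in the tube. Keep the myoblasts in growth medium and harvest before they fuse, because fusion puts both proteins in one membrane and a cis interaction could pass for trans.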